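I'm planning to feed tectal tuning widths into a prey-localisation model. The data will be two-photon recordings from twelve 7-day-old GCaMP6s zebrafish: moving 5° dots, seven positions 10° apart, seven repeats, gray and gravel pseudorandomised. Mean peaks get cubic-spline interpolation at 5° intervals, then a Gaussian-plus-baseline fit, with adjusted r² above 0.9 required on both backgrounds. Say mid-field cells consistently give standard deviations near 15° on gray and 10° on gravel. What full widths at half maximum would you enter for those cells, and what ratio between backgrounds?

Let's start with the spline, since it adds points we never measured. Its error depends on curve width, so we can't assume it cancels between backgrounds. But even our narrower curve has a standard deviation equal to the 10° spacing, which samples a Gaussian well. We would expect errors of roughly a degree or less, against a 5° difference. Interpolation can flatter r², but it won't plausibly create this gap.

Next, our 60° span captures less baseline for the broader curve. For mid-field cells we still reach about two standard deviations on each side, where the response is down to 14% of peak, so the width is reasonably constrained.

Finally, gravel may change dot contrast as well as texture, and GCaMP6s is nonlinear, so we shouldn't attribute the narrowing to texture alone or treat these as exact spiking widths. For describing measured tuning on these two backgrounds, that leaves the conversion intact.

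We multiply each standard deviation by 2.355 and enter about 35° for gray and 24° for gravel (35.3° and 23.5°). The gray-to-gravel ratio is 1.5, so tuning on gravel is one third narrower.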